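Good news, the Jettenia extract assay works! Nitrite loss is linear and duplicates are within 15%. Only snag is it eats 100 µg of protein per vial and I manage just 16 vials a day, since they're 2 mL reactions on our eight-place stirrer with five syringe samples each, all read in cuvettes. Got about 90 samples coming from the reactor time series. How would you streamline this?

I'd move to 0.5 mL endpoint reactions in 20 mL crimp vials and read nitrite by Griess in 96-well plates. At the same concentration, that takes 25 µg of protein per vial, and the large headspace helps keep inhibitory NO out of the liquid.

Replace the stirrer with a static rack in a water bath. NO should diffuse out of so shallow a layer unaided, and shaking can lower activity in anammox extracts, though that is uncertain for Jettenia. Stagger starts by 30 seconds and withdraw 25 µL at zero and at one time well within your linear range. First compare three extracts in both formats, since small reactions are more sensitive to oxygen. If rates drop, try 1 mL. If they rise, recheck the linear range.

At 48 vials a day, including blanks and a frozen reference extract, 90 samples in duplicate take about five days. Randomise samples across days, put standards in reaction mix on every plate, and keep one full time course daily to check linearity.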